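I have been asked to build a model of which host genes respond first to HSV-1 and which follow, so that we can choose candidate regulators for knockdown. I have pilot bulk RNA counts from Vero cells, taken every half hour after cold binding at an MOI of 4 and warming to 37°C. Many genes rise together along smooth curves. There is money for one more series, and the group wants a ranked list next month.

I should spend that money on a series at 39°C and an MOI near 20 before ranking anything. My model depends on order, and averaging cells that start hours apart can turn successive steps into overlapping ramps.

An acid wash is tempting, but it only restricts entry, and much of the scatter seems to develop after genomes reach the nucleus. Temperature does most to compress onset. The extra virus mainly shortens the lag between the first cells and the median cell.

I will adsorb at 4°C for an hour, rock every quarter hour, rinse once in cold PBS, and start the clock with a rapid shift to 39°C, rehearsed in a dummy well. The plates must then stay at that temperature. Every harvest needs an equally warm mock, or I could end up nominating heat-response genes.

The benefit is known mostly from a heat-responsive CMV reporter, so I will first compare the onset spread of a native viral gene at 37°C and 39°C. I will also trust late orderings less, because tighter timing may not persist.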